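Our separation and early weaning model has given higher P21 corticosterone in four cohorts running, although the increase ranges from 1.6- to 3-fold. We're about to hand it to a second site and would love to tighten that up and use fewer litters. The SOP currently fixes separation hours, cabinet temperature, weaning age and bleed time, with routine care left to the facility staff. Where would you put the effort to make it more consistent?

I'd put the effort into care between weaning and the bleed, starting with diet. In pups weaned around P14, recovery gel alone can stunt growth and raise corticosterone, probably through undernutrition, while moistened chow can leave both near control values. A new facility's feeding habits could erase your effect.

1. Specify feeding and hydration. Ask staff what each cohort actually got, then fix the product, formulation, amount, chow access, water ratio, placement and replacement times, including weekends. Check composition sheets, as gels differ. If the rise depends on an incomplete gel, describe the model as combined separation and nutritional stress.
2. Fix the cage conditions, including pups per cage, nesting weight, cage temperature and change days, with no change in the 48 hours before bleeding.
3. Tighten sampling. Finish within two to three minutes of touching the cage, alternate groups, and record order, since cagemates sampled later read higher.
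4. Standardize litters to about six pups of both sexes, using dams of similar parity and twice-daily birth checks.

First, plot absolute corticosterone by cohort and sex against post-weaning weight gain. If the poorest growers read highest, feeding is your likely source. If controls account for the changing ratio, start with sampling. With few litters per cohort, some of that range will simply be chance.

Have the second site run a small bridging cohort with daily weights, shared rescue criteria covering failure to grow, and plasma assayed alongside yours. Log rescue chow as a treatment change. Power it on litters, using an effect near 1.6-fold only if the diet matches (otherwise pilot afresh), and cut numbers once the variance has demonstrably fallen.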